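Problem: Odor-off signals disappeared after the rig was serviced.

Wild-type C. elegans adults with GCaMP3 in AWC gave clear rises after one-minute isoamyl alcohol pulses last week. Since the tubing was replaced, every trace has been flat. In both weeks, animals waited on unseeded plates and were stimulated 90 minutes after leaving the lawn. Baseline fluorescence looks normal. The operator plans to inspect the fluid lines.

The worms have had 90 minutes off food, the same interval that worked last week. Flat averages are expected when wild-type adults come directly from a lawn, because feeding can silence the detectable removal response. That cause is absent here, so inspect the lines as planned.

1. Confirm that each reservoir connects to the correct inlet, and clear any bubbles, leaks or kinks.
2. Run dye through the odor channel. Check that the stream reaches the nose position and leaves promptly when the valve switches.
3. Flush the system and load freshly diluted odor.
4. Check that valve timing agrees with image acquisition.
5. Record at least ten wild types with the same handling. Calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline, and compare peaks after removal with buffer-only switches.

Keep the established wait, since extending it may add spontaneous activity. Evidence for the feeding effect is inconsistent across labs, so test it locally before shortening the wait in future work.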